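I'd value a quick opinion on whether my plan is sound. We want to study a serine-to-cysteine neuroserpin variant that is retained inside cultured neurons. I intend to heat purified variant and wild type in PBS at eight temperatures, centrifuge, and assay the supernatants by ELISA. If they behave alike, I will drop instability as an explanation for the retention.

Your stopping rule goes too far, because agreement in PBS holds only for PBS. In yeast-produced C1-inhibitor, a related serpin, an added cysteine can lower heat stability in 30% Ficoll without doing so in buffer. Whether crowding or Ficoll's chemistry is responsible is unresolved. Treat this as a possibility for neuroserpin, and run both proteins at all eight temperatures with and without 30% Ficoll, against matched 4 °C samples. If a gap emerges, confirm it by native PAGE. If none does, pursue activity and secretion at 37 °C.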